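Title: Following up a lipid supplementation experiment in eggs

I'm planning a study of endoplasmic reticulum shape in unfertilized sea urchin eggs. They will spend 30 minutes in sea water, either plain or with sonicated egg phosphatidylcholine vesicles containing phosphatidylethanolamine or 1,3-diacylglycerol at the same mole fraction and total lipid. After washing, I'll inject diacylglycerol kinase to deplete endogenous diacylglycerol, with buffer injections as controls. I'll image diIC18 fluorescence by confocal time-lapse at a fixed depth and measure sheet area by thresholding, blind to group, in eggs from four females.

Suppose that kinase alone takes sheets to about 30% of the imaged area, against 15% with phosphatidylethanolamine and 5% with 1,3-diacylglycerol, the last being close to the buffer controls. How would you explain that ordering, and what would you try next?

I picture the egg spending half an hour among vesicles, taking up some lipid, being washed, and then losing its own 1,2-diacylglycerol to the kinase. Both supplements are cone-shaped and could replace the lost negative curvature. The 1,3 isomer has the smaller headgroup, is a poor kinase substrate and barely activates protein kinase C, so it should persist and leave the egg resting.

Could the phosphatidylcholine carrier suppress sheets itself? It favours flat bilayers and is equally present in both supplements, so it is an unlikely rescuer and cannot readily explain 15% versus 5%.

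I also wonder how much reaches the reticulum. Diacylglycerol crosses bilayers quickly, whereas phosphatidylethanolamine needs assisted transport. That could account for much of the gap between them, so I wouldn't read it as potency per molecule, although rescue by either still points the same way.

My reading is that cone-shaped lipid helps maintain the tubular network, with phosphatidylethanolamine substituting partly and 1,3-diacylglycerol almost fully, through stronger curvature and probably easier access. Next I would run dose series, using carrier alone as the zero, and measure lipids in a reticulum-enriched fraction. I would also add the lipids after sheets have formed. If shape is what matters, tubules should return, and more incorporated phosphatidylethanolamine should narrow the gap.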